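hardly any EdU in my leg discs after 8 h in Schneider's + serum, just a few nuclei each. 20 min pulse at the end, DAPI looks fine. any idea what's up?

Most likely the discs have stopped cycling. Schneider's with serum alone supports proliferation for only a few hours, and arrested nuclei look normal by DAPI. In order, I'd consider:

1. The medium lacks hormonal support. Add 20 nM 20-hydroxyecdysone, 5 to 10 µg/ml insulin, or both. Low ecdysone sustains division longer in wing discs, so it is my first choice.
2. The labelling is weak, especially if your few positives are faint. Use 10 to 20 µM EdU for 30 to 60 minutes, permeabilise in 0.5% Triton for 20 minutes, and make the click buffer additive fresh, as it oxidises.
3. The larvae are too old. Leg disc proliferation falls towards pupariation, so use feeding mid third instars.
4. The discs are short of oxygen. Keep them in shallow medium, with carcass trimmed away.

The quickest test is to pulse freshly dissected discs alongside 8 h ones, using the same click mix and co-staining for phospho-histone H3. If only the fresh discs label well, it's the culture. If both have mitoses but little EdU, it's the labelling. If both lack either signal, check staging.

Include a hormone-supplemented well in that run. If it doesn't recover, move to Grace's with 5% FBS and 20 nM 20-hydroxyecdysone, or shorten the culture.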